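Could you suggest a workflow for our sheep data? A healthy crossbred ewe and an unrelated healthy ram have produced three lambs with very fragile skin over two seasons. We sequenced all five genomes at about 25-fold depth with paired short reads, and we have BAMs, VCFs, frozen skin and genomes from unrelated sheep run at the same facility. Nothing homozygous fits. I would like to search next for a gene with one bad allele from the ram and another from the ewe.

Let the lambs decide which genes are considered. A query demanding a ram-only allele plus a ewe-only allele loses the answer if either parent is miscalled. Filling in blank genotypes is not enough, because a carrier can be reported as homozygous reference.

1. Collect every gene in which all three lambs share at least two rare heterozygous coding or splice-region variants. Ignore the parents for now, and go beyond known skin genes.

2. Mark each variant as called in the ram, the ewe, both or neither.

3. Put pairs with one allele from each parent at the top, but retain pairs with an unassigned allele. Repeated new mutation is very unlikely, so suspect a missed parental call, a shared artifact or parental mosaicism.

4. View all five BAMs at each unassigned site, however high the genotype quality. Compare alternate read counts, depth, strand balance and neighboring indels, especially around homopolymers, where slippage and ambiguous alignment confuse callers. A parent whose reads resemble the lambs' is probably a carrier. Sparse coverage leaves the origin unknown, and the same signal in your unrelated sheep points to an artifact.

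5. Drop a pair on inheritance only when the reads justify it, for example when one healthy parent clearly has both variants and penetrance is complete. One database homozygote beside a repeat is not grounds for exclusion, since it too may be miscalled.

6. Verify the remaining variants and their segregation by Sanger sequencing, and test possible splice effects in skin RNA.

Your first list will be longer and will include pairs in cis and recurrent artifacts. Evidence for how often this approach rescues a gene is thin, and it is unclear whether joint genotyping would do as well. Check by counting well-supported shared variants with no parental call, inside and outside repeats, and account for each gene the strict query would remove. Alleles missed in the lambs will stay missed, and deletions need their own search.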